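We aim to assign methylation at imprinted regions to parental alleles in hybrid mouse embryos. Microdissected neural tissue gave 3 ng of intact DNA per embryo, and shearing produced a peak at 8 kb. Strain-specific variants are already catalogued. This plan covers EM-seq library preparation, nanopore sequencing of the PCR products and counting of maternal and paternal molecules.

Every read descends from a strand that stayed whole between its adapters. The usual 85 °C denaturation in 20% formamide probably breaks many long strands, leaving fewer molecules per allele however much we amplify.

Following protection, each 6.6 µL eluate will instead receive 13.4 µL formamide, reaching two-thirds by volume, and spend 10 minutes at 80 °C before going onto ice. APOBEC reagents will go straight in to 100 µL, since the enzyme tolerates this mixture. Improved complexity remains provisional, so we will assess depth-matched duplication and verify spike-in conversion before counting deduplicated alleles.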